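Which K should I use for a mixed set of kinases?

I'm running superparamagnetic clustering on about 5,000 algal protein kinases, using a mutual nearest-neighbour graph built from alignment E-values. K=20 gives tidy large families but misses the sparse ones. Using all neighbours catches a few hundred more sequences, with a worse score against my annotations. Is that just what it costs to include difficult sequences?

K applies to the entire graph, so your tidy families acquire new edges along with the sparse ones. Their members can account for most added errors even when the difficult sequences land correctly. That split isn't broadly established, so measure it: total error change is the change among kinases in both outputs, plus errors among arrivals, minus previous errors among dropouts.

You can protect those families by using several values of K in turn. Keep pairs with E at most 0.1, use d = −1/log10(E), and scan temperature at K=2 until everything melts. Save each cluster that melts without breaking into two or more groups of at least three. Freeze its membership and substitute the member with the smallest summed distance to the others. Cluster these stand-ins with the leftovers at K=6, repeating at 20, 64 and all neighbours. Score stand-ins where they were first assigned.

Compare coverage and error with your fixed-K results as you go, and quit when additions get too unreliable. Bear in mind that freezing also keeps any early misplacement.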